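A collection step distorts a measurement when some of the target is held in the material left behind. That connects two things I've been reading.

Immune cells rinsed from mouse lungs are used to rank the harm done by inhaled fibres. Long mineral fibres can score mildly despite severe lesions, perhaps because clogged tissue gives up few cells to the rinse.

In serum analysis, protein is precipitated with solvent and discarded. Metabolite signals are generally weaker unless the serum is acidified beforehand, probably because acid frees molecules that would otherwise go down with their carrier proteins.

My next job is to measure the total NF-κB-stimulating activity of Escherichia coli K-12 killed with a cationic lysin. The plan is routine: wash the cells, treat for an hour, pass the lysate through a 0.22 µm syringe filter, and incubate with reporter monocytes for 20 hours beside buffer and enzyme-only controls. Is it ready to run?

My filtrate corresponds to the rinse or the serum extract. Lysin-bound clumps, if they form, would hold the stimulants back as tissue and protein seem to, and I would underrate the inflammation. Filtering can eliminate the signal from lysin-killed Pseudomonas aeruginosa. For E. coli and my enzyme that is only a suspicion, and I have no established releasing step like the acid.

So the plan needs changing. Unfiltered lysate becomes the main sample, provided that 100 µL, plated with the lysin neutralized, grows nothing overnight at 37°C. I'll run a matched filtrate alongside. Given a clear response in the linear range, the share lost is (unfiltered fold − filtered fold) / (unfiltered fold − 1). If there is a loss, I'll report the unfiltered value.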